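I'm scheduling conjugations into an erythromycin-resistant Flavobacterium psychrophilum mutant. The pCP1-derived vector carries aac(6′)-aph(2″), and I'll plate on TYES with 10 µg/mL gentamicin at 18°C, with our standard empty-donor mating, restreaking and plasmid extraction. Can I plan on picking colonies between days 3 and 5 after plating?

Best answer: The mutant's existing resistance might seem an obstacle, but your vector uses a different drug and works in such mutants.

You are relying on growth to identify plasmid carriers, which misleads if noncarriers grow too. That is a known trap in this species: tetracycline TYES can produce hundreds of recipient colonies by days 6–7 without any plasmid, for unknown reasons. It would make a picking date meaningless.

But that problem belongs to tetracycline selection, and your plates contain none. With your marker and gentamicin dose, real transconjugants appear in about 3–4 days and an empty donor gives no colonies. Keep your schedule, look at the plates daily, and pick on days 3–5 for your usual restreak and extraction.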